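In at least one setup where head-fixed mice run for reward on tactile belts in the dark, dorsal CA1 place cells shift toward following the reward on a second belt with the same task. After a reward move on the first belt, similar numbers of retained fields follow the reward and stay put. On a new second belt, about half follow it and very few stay put. This bias is about as strong after four days of training there. The usual familiar-versus-novel comparison confounds novelty with belt order, so you risk blaming novelty and treating two familiar belts as equivalent.

The bias depends on the animal's history, not simply on the belt's cues or its newness that day. Coming second is the likely reason it lasts, although longer total practice could also sustain it.

Results differ between labs for unknown reasons. In at least one virtual-reality setup, reward-following cells increase only modestly in the second environment and track-anchored cells do not decline overall. Baselines may also vary: on another cued treadmill, most CA1 fields reportedly stay put after a reward move. By default, record environment order and analyse first and second environments separately, and check for the bias in your own setup, whatever the apparatus.

1. Measure what fields follow. A workable recipe on a 180 cm belt is to record 100 laps before and after a 90 cm reward move. Class field shifts as space-referenced (0–15 cm), intermediate (16–74 cm) or goal-referenced (75–90 cm). Report all three fractions per mouse, along with how many cells lacked a field in either block.
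2. As a check, do this in a few trained mice on the first belt, then on a new belt the next day. If the fractions barely change, work from your own baseline without assuming a goal bias. If they shift clearly toward the goal, follow the remaining steps before attributing that to novelty.
3. In your main experiment, counterbalance which belt comes first, and retest a control group on the first belt to account for the extra day and repeated reward move.
4. Test another group on the second belt after about as many fixed-reward laps there as on the first. About 700 laps per belt is workable, taking about four days on the second. This matches laps per belt but leaves total practice unmatched.

If the bias fades with training, familiarise animals before comparing belts. If it persists, do not report it as a response to novelty alone, and do not pool first and second belts as "familiar".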